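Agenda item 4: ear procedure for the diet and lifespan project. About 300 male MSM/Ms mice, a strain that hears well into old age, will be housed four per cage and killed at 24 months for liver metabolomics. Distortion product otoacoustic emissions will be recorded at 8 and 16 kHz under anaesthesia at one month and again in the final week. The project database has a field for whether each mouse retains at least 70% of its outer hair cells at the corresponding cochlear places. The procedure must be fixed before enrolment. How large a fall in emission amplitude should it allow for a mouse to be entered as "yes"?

Emissions are sounds the ear gives back when its outer hair cells amplify a pair of tones. They make a useful stand-in for cell survival when something, such as an ototoxic drug, kills those cells in an otherwise healthy ear. The inference needs the surviving cells to work normally, their electrical supply to be steady, and the middle ear to carry sound in and out as before.

Across 23 months, none of these is assured. Aged hair cells can remain in place while amplifying poorly. The stria vascularis, which supplies their driving voltage, can weaken, and a stiff or inflamed middle ear reduces both stimulus and response. Each could produce a large fall with nearly every cell present. The error can also run the other way, because strong tones can draw a respectable emission from a region with scattered losses.

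Choosing a strain that hears well should make large falls less common, but it does not tell us what a fall means when one occurs. Probe placement and body temperature under anaesthesia also affect amplitude, although careful routine handles those. Even a perfect recording would measure function, whereas the database asks how many cells remain.

Fortunately, every mouse reaching the endpoint will be killed within days of its last recording. Its cochleae will be available, and removing them after the liver is frozen will not disturb the metabolomics. No baseline tissue is needed, because outer hair cells sit in three orderly rows and lost cells leave recognisable scars. Counting two places takes labour, but fixed tissue can wait.

Do not set an allowable fall; I am confident none would reliably establish 70% survival. Freeze the liver first, then fix the cochleae and count outer hair cells in stained whole mounts at the mapped 8 and 16 kHz places. Enter "yes" when at least 70% of cell positions are occupied at both. Keep emissions as a separate measure of function.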